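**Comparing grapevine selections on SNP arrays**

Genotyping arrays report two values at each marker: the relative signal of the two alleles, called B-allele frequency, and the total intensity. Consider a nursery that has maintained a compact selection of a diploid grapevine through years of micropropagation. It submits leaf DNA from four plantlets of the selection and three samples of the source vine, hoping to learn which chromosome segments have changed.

The four arrays describe four plants that may differ genetically. A deletion arises in one cell lineage, and subculturing distributes lineages unevenly among shoots. A plantlet may therefore carry the deletion throughout, in some tissues, or nowhere. Intersecting the four sets of calls can erase the selection's most common deletion, while averaging the signals dilutes it. Analyze each array separately, as follows.

1. Retain markers that are reliably heterozygous in every source sample. Compare those samples with one another to measure noise. Differences among the plantlets may be real and cannot serve this purpose.

2. Plot each plantlet's B-allele frequencies against the source vine's along each chromosome. Look for adjacent markers that shift together, in short runs as well as broad windows.

3. Read the continuous values, since automatic genotype calls can conceal partial loss. If a proportion f of diploid cells lacks one copy, the affected allele has expected fraction (1−f)/(2−f). A deletion in half the cells thus splits the band at 1/2 into bands near 1/3 and 2/3.

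4. Check total intensity. A deletion lowers it, whereas copy-neutral loss of heterozygosity does not. Confirm copy number by digital PCR.

5. Record each region as shared or specific to one plantlet, and carry both kinds forward.

6. Assay a couple of markers per region in dozens of plants, sampling roots, stems and leaves, with source vine controls. The survey across plants measures prevalence, and the comparison among organs reveals chimerism. Some lines will prove uniform, but four leaf samples cannot establish that.

Single-marker differences intended for identification belong on a separate list. They have no support from neighbors and must work in any plant, so require agreement among all replicates, preferably from different batches, absence from related cultivars, and validation in independent vines.

Marker spacing limits the precision of the boundaries, and finding a deletion does not show that it causes compact growth.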